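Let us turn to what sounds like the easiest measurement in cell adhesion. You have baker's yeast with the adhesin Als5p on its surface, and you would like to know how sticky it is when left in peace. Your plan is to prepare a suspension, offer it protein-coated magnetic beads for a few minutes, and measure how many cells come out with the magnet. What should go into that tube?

The number you get is made by cells meeting beads, and those cells bring their recent handling with them. Most of you would pellet them first, resuspend them carefully, and call them unstimulated because you stayed away from the vortexer. But in Als5p-displaying yeast, that one spin and resuspension lifts initial adhesion and aggregation roughly 1.7-fold, with no change of medium at all. Vortexing pushes them higher still, so a spun control makes the total response to handling look too small.

Why does it happen? Perhaps shear gathers the adhesins into stronger patches, or perhaps the pellet leaves lasting clumps. You avoid both by never making a pellet.

So put the buffer in the flask. Use selective synthetic medium with the required supplements, 2% galactose and 50 mM MOPS at pH 5.5, and grow to an OD of at least 1.0. Gently transfer 1 ml, add one bead for every ten cells, and shake for ten minutes at 170 rpm and 24°C. Do that in triplicate from at least two cultures, and report that capture as your baseline.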